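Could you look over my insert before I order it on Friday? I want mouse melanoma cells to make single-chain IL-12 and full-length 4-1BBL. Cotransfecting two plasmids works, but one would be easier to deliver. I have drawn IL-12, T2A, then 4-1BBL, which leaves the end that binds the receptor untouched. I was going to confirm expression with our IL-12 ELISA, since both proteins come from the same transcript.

Swap the genes before ordering. 4-1BBL is a type II membrane protein, and behind IL-12 it can lose almost all surface display. Your ELISA could still look healthy. For this pair, position matters much more than the roughly twenty residues T2A leaves on the ligand.

Begin with the Kozak sequence and full-length 4-1BBL, retaining its signal anchor, adding no signal peptide and deleting its stop codon. Continue with T2A and then IL-12, keeping the p40 signal peptide, omitting that of p35 and ending with a stop.

Transfect this beside your two-plasmid mixture at equal total DNA mass. About two days later, stain intact cells for flow cytometry and run the ELISA. Accept the construct only if both products are there.

Then try a splenocyte co-culture. The response may be severalfold weaker than with two plasmids, possibly because of the remnant. If so, blot for uncleaved protein, but don't abandon a well-expressed construct on that assay alone. Support for this order is narrow and the mechanism is unknown, so your own staining is the deciding check.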